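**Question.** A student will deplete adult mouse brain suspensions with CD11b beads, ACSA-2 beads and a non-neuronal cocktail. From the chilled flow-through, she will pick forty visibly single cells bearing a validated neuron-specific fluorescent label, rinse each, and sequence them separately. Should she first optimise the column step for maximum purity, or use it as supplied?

**Model answer.** Depletion lets any inadequately tagged cell through, which causes trouble when everything that emerges is assumed to be the target. This cocktail performs unevenly across laboratories and can leave endothelial cells or oligodendrocytes. A flow-through destined for bulk sequencing should therefore be checked for their markers, or their RNA may be counted as neuronal.

That error requires cells to enter the library without being identified. Here, each cell is chosen for a neuronal label and handled alone, while unwanted cells stay in the dish. Greater column purity would only shorten her search. She should use the cocktail as supplied and pick her forty neurons.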